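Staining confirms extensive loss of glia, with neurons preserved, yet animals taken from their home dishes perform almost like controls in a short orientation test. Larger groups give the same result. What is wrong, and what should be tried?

Probably nothing is wrong. Surviving neurons may handle a brief, easy task in rested animals, while glial functions such as transmitter clearance and ion buffering may matter most under sustained demand. Larger groups will not help further.

Record a baseline, then challenge the animals. For planarians, shake continuously at 50 to 100 rpm for 20 minutes under an LED lamp 25 to 30 cm away, without warming the water. Brief arousal may not suffice, and other species need their own settings. Ease off if controls suffer. Test orientation immediately and at intervals over an hour, alongside equally treated controls and rested animals of both groups. A larger decline from baseline or slower recovery would suggest a reduced reserve, though your depletion method could also affect other cells. Also try a weaker cue, and track speed and path straightness.

If performance still matches, retest longer after depletion and check for spared glia around the relevant circuit. Should that change nothing, report that orientation tolerates this much glial loss and try another behavior.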